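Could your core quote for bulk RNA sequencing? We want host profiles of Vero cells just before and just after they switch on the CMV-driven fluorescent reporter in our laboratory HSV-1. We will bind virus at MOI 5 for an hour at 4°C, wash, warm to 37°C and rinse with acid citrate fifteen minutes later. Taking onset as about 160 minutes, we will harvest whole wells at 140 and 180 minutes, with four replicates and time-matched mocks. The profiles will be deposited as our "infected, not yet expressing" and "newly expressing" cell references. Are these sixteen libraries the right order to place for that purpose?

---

The proposed labels describe states of individual cells, whereas the libraries would average whole wells at two times. The two are equivalent only if most cells switch on between 140 and 180 minutes.

An MOI of 5 should infect about 99% of cells if the titer applies under these binding conditions, so uninfected cells are probably a secondary concern. Cold binding and the citrate rinse restrict entry to a short window, and identically handled mocks account for the cold and acid exposure. Four replicates are reasonable.

Synchronizing entry does not synchronize what follows, however. Cells receive different numbers of genomes and vary in transport to the nucleus, cell cycle stage and permissiveness to viral transcription. Reporter onset is therefore likely to spread over hours, comfortably exceeding the forty-minute gap. Even if 160 minutes is the correct average, the early wells would contain cells already expressing, and the late wells would contain many still dark alongside others that switched on much earlier. Their contrast would largely reflect forty more minutes of infection in overlapping mixtures. Neither mocks nor extra replicates would recover the two intended states.

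These sixteen libraries are thus very unlikely to provide the references described, and the order should wait. First, image the reporter in live cells under this exact infection protocol to measure the spread of onset and check that dark cells go on to express. Unless onset proves unexpectedly tight, request a quote for reporter-negative and newly dim cells sorted from the same harvest, with timing and gates guided by that imaging and mocks sorted in the same way. Four replicates of those three groups would make twelve libraries, deposited as before and after detectable fluorescence, since transcription begins earlier than the visible signal.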